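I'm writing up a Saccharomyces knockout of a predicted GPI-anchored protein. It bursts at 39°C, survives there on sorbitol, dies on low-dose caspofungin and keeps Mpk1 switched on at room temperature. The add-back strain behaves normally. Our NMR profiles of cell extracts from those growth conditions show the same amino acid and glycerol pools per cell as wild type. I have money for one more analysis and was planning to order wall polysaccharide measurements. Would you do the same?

I would. The time to hesitate is when accumulated glycerol could be pushing too hard on a well-built wall, which mimics a fragile one. Your extracts show a normal glycerol pool, so follow the usual wall interpretation. Submit walls from independent log-phase cultures of the knockout, wild type and add-back, all grown at a temperature where they stay intact. Request both beta-glucan classes, mannan and chitin, normalized to cell dry weight. A shift that the add-back corrects will support a role in wall assembly, bearing in mind that increases may be compensatory.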